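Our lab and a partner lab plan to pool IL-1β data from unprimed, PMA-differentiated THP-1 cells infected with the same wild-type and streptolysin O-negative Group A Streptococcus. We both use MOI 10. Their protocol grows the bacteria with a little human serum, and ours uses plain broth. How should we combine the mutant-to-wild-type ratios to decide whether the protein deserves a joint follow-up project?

Don't average them yet, because serum can change that ratio. There is a streptolysin O mutant that gives less IL-1β than its parent in these cells when unopsonized, yet nearly the same when opsonized. It is also ingested more than the parent, especially with serum. Your design would make any serum effect inseparable from a laboratory effect, and pooling could dilute a real deficit.

Have each site run both strains with and without one shared serum lot. Alongside IL-1β, plate washed cell lysates after antibiotic killing of external bacteria, and again at collection. Calculate a separate ratio for each serum condition.

If loads differ, resist declaring that uptake explains the ratios, since serum might act on signalling or on the bacteria. Test it by matching intracellular loads, or by giving all groups cytochalasin D or vehicle and demonstrating the block. Lacking either, you have release at equal input and an open question about the protein.

Exchange the serum first, pool only within each condition, and base the project decision on the controlled comparison.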